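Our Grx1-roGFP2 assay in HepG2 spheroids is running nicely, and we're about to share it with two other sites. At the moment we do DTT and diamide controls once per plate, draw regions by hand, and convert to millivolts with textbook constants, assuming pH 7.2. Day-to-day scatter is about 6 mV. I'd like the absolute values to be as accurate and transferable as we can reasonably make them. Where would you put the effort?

I'd put the effort into measuring pH and checking the calibration endpoints and midpoint. Your 6 mV scatter is respectable, and these systematic errors could easily be larger.

The calculated potential shifts about 6 mV per 0.1 pH unit, and spheroid cores can be more acidic than their rims. Measure cytosolic pH by depth in matched spheroids, using SNARF or a pHluorin line calibrated with nigericin in high potassium buffer. Repeat this for any treatment likely to alter metabolism.

Next, confirm that the controls reach a plateau at the depth you analyze. Start around 10 mM DTT and 1 mM diamide, and check that more time or reagent changes nothing. Calibrate at matched depths, because 405 nm light is attenuated more than 488, subtract background from sensor-free spheroids, and include the 488 nm intensity correction. The DTT endpoint matters most, since cytosolic Grx1-roGFP2 is often almost fully reduced. Outside roughly 10 to 90% oxidation, errors grow quickly, so flag those values and report a limit when they're indistinguishable from a control.

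The textbook midpoint of -280 mV belongs to free roGFP2. Fusing Grx1 can alter the stability of the sensor's disulfide, so that constant may make every site's values about 10 mV too oxidizing. The size of the shift isn't firmly settled, so have one site titrate your purified construct beside free roGFP2 in DTT redox buffers at pH 7.0. Until then, use -290 mV.

For transfer, replace hand drawing with a shared script that measures fixed shells from the surface. Standardize spheroid size, age, medium, feeding time, temperature and gas, since these change the real potential. Give everyone one calculation, with the same midpoint and the same pH and temperature corrections.

Then run a small comparison, with each site using the same frozen cell stock on three separate days. Include untreated spheroids, both endpoints and one treatment giving intermediate oxidation. Have everyone analyze one common image set too, which separates analysis differences from experimental ones. Agreement within about 5 to 10 mV would be a sensible target.

Always report the oxidized fraction, midpoint and pH alongside millivolts, so the values can be recalculated later.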